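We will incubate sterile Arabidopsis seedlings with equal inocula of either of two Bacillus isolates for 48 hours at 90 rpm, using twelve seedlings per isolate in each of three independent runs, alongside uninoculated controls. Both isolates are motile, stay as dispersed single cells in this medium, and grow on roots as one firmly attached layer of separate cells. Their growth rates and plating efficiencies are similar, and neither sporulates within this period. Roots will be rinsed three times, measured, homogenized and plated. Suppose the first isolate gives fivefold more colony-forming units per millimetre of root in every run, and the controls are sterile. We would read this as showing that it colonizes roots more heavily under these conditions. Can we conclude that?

The measured quantity is colony-forming units recovered per millimetre of rinsed root. It represents colonization provided that no step between incubation and counting favours one isolate by anything approaching fivefold.

The medium supports growth away from the root as well as on it, so one isolate might simply supply more cells. Equal inocula and similar growth rates make that unlikely. Shaking also aerates the culture and applies shear, but both isolates experience the same setting, and any difference in their ability to settle under it is part of colonization under these conditions.

Rinsing could strip a loose population or leave free cells behind. Both isolates are firmly attached, which argues against selective stripping. If each rinse leaves even a twentieth of the previous liquid, three reduce carryover about eight-thousandfold, and neither isolate forms suspended clumps that could lodge on the root.

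Homogenization must turn attached cells into countable units. Chains or thick biofilms would give one colony for many cells, but both isolates form a single layer of separate cells. Some cells may remain together on tissue fragments, although the shared arrangement should make that undercount comparable. Grinding also releases plant defence compounds. However, a seedling root weighs about a milligram or less, so even a tenth of a millilitre of buffer dilutes its contents roughly a hundredfold before further dilution for plating. Neither isolate forms spores, which removes the main route to very unequal survival, and similar plating efficiencies cover colony formation itself.

The denominator could also respond to treatment, since bacteria can alter root growth. Length is measured for each root, however, so the result remains a density. Extra root hairs or exudate might explain why one isolate reaches a higher density, but the claim specifies no mechanism.

Finally, the sterile controls argue against contamination, and a fivefold difference in each of three independent runs is not plausibly the product of counting noise or a few unusual seedlings.

The proposed reading is therefore justified. Under these conditions, the first isolate colonizes roots more heavily at 48 hours, yielding about five times as many culturable bacteria per millimetre.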